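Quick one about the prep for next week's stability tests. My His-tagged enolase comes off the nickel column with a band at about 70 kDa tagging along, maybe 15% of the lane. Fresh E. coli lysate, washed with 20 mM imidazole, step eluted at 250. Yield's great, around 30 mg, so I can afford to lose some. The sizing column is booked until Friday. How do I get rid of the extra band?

I'd put it back on nickel and add an ATP wash. A 70 kDa passenger from E. coli is most often the chaperone DnaK, which holds on to your protein and lets go when it binds ATP.

- Desalt or dilute the pool to 20 mM imidazole or less, then rebind it to just enough resin, since spare capacity picks up contaminants.
- Wash with 10 to 20 column volumes of 50 mM Tris or HEPES at pH 7.5, 150 mM KCl, 10 mM MgCl2 and 5 mM fresh, neutralised ATP. Do this at room temperature, pausing the flow for 10 to 15 minutes a couple of times.
- Wash with five to ten volumes each of 40 and 60 mM imidazole, saving everything in case the enolase starts to come off.
- Elute with a gradient to 250 mM over about 20 volumes, or in small steps, and pool only the clean fractions.

Run the washes on a gel. If the band leaves with ATP, it's almost certainly DnaK. If it leaves with imidazole, it's probably a host protein that binds nickel directly, such as ArnA or GlmS, and cobalt resin should give you a cleaner prep next time. If it stays put, an anti-His blot will help check whether it's a form of your own protein.

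The fallback is anion exchange. Desalt into 20 mM Tris at pH 8 with 2 mM MgCl2, load a Q column and run 0 to 500 mM NaCl over 20 volumes. DnaK binds fairly tightly, and some enolases flow through, so keep that fraction. I wouldn't wait for the sizing column, because an enolase dimer of about 95 kDa will separate poorly from this contaminant.

Before the stability tests, exchange into your test buffer with a few millimolar magnesium, which stabilises enolase. That also removes leftover ATP, which would inflate your A280. Removing DnaK is worth the lost yield, as it could skew your aggregation results.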